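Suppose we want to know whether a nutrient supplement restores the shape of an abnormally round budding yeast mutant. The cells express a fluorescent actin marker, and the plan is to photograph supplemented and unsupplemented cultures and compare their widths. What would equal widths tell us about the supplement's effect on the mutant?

Define rescue as R = untreated width − treated width. The photographs give R(tagged) = R(untagged) − M, where M is any masking by the marker. Reading zero as failure assumes M = 0.

That assumption needs checking. In fission yeast hob3∆ lacking the glutathione-degrading enzyme Dug1, glutathione narrows untagged cells while Lifeact-GFP cells look unchanged, through either masking or changes missed without measurement. With Dug1 intact, neither narrows.

Measuring R(untagged) directly removes the assumption. Before rejecting this supplement, measure treated and untreated untagged cells, with and without its degrading enzyme if one is known.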